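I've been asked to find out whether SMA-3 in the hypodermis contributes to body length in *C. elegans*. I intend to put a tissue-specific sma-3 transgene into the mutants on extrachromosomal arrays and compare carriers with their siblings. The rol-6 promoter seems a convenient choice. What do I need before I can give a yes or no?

I need a negative I can trust, and rol-6p::sma-3 won't give me one. It can fail by itself yet improve rescue when co-injected with pharyngeal constructs. I'll therefore begin with elt-3p::gfp::sma-3, expecting only partial recovery of length. Since outcomes vary from lab to lab, I'll run my drivers side by side with a native-promoter control and retain rol-6 if several healthy lines are rescued. Otherwise, before writing off the hypodermis, I'll add the rol-6 construct to myo-2p::sma-3 plus marg-1p::sma-3 and see whether the trio beats the pair.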